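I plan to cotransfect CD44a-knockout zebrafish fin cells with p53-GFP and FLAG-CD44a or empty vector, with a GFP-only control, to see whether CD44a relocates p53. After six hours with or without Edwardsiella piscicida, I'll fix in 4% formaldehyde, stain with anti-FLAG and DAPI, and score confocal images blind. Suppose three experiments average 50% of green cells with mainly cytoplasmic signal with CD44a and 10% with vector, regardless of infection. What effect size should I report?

Let's follow the green signal from plasmid to score. We first make an abundant, tagged p53, whose transport could differ from that of the native protein. However, both arms carry the same fusion, and only 10% of vector cells show mainly cytoplasmic signal, so nuclear import evidently works. The tag or expression level alone cannot explain the rise to 50%, although the magnitude may differ for endogenous p53.

Next, the fusion could be cleaved, leaving us tracking free GFP. That would spread through both nucleus and cytoplasm, as our GFP-only control should show, so it is a poor explanation for mainly cytoplasmic signal. Formaldehyde should then retain the protein in both compartments.

Finally, cells killed by p53 could detach before scoring. To turn 10% into 50% by selection alone, we would have to lose about eight in nine of the other green cells specifically with CD44a. That is unlikely, and would leave conspicuously few green cells.

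We should report a 40 percentage point increase in green cells with mainly cytoplasmic p53-GFP, from 10% to 50% or fivefold, with a confidence interval from the three experiment-level differences. This supports CD44a shifting p53-GFP towards the cytoplasm, with no apparent dependence on infection at six hours.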